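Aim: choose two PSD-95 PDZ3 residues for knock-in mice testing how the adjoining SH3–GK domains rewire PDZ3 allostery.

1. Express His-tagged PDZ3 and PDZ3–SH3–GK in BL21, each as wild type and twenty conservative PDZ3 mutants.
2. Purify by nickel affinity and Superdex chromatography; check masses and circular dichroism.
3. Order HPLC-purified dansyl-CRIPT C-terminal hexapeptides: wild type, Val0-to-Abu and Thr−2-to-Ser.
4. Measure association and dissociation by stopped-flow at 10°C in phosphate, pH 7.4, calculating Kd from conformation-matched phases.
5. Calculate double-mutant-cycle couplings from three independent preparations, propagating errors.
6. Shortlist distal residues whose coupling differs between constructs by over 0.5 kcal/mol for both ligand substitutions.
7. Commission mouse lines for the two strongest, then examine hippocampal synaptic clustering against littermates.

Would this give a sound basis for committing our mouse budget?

Before spending on mice, we need to ask what these couplings belong to. Misfolding and aggregation could produce false differences, but conservative substitutions, size exclusion and circular dichroism make those less likely. The longer construct may bind with several kinetic phases, which matching conformations addresses. A threshold of 0.5 kcal/mol corresponds to roughly a 2.4-fold ratio at 10°C, which good stopped-flow data should resolve. The cold may shift the magnitudes, but it makes fast binding measurable and applies to both constructs.

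The ligand is harder to dismiss. A double-mutant cycle measures coupling within one particular complex, and all ours contain just six CRIPT residues. Those fill the canonical groove, but upstream residues of longer partners can contact the β2–β3 loop and the extra α3 helix. That helix leads into SH3, so we have trimmed away contacts in the very region through which the adjoining domains probably act. We have also placed a dansyl group about where the native chain would continue. These effects need not cancel between constructs, because SH3–GK changes that local environment.

Requiring agreement between the two substitutions doesn't rescue us, since both use the same shortened scaffold and share reference measurements. We could obtain a precise, reproducible ranking that changes with a longer tail or with a synaptic partner such as SynGAP, whose binding depends on extended contacts. Hippocampal clustering would then be hard to interpret, because a normal result could reflect either compensation or our having chosen the wrong residues.

We should run the screen but add one checkpoint before commissioning mice. Let's repeat the shortlisted cycles in both constructs with native tails of roughly fifteen to twenty residues from CRIPT and SynGAP, keeping the label away from the binding surface, and advance only residues whose coupling difference persists. I am unsure how far the ranking will move, but fairly confident that hexapeptide data alone leave too much risk for the mouse budget.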